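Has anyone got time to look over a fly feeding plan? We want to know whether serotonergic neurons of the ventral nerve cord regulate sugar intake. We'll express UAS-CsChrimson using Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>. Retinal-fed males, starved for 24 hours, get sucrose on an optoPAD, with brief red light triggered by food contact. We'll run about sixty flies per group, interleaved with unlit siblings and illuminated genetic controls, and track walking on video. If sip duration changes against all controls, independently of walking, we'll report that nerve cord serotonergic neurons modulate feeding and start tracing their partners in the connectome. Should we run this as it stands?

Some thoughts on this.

Does the genetic logic point the right way? Yes. Flp removes Gal80 where tsh-LexA is active, so Trh-Gal4 can drive CsChrimson there. Could red light or altered movement fake a feeding effect? Your illuminated controls, unlit siblings and video cover those well. Sixty interleaved flies per group also seems reasonable.

So what does the conclusion still rest on? It needs the activated cells to be serotonergic neurons of the nerve cord. The tsh intersection is useful for separating cord from brain in a dissected nervous system. But teashirt is a trunk patterning gene that is also expressed outside the central nervous system, including in developing legs. And excision is permanent. Any cell descended from one that made enough Flp stays free of Gal80, whatever it expresses in the adult.

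Would that matter with this driver? It could. Trh-Gal4 lines differ, and they do not match serotonin staining perfectly. I can't assume yours is silent in leg sensory neurons or the gut, or that every brain cell keeps Gal80. Red light reaches all these places. Leg taste neurons worry me most, since firing them on food contact could change sip duration without changing walking. Would the controls catch that? No. Such cells would be activated only in the lit experimental flies, exactly like your intended targets.

I can't say that stray expression is more likely than not, but it is a real risk that this design cannot distinguish from success. I would keep the behavioral plan and add one step first. Image tagged CsChrimson in males of the exact genotype, with serotonin costaining, covering legs, proboscis and gut as well as brain and cord. If expression is confined to serotonergic cord neurons, run it and trace on a positive result. Otherwise, attribute any effect only to the labeled population and postpone the connectome work.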